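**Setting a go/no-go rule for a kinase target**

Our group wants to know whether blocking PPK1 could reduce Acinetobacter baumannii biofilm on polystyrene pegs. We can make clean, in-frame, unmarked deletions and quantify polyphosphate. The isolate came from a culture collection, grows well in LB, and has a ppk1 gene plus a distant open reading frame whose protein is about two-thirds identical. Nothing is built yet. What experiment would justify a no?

**Best answer**

People often worry about polar effects on neighbouring genes, but your in-frame deletions largely remove that concern. I'd look instead at the similar protein with no name. Annotation can make a duplicated enzyme seem solitary, and deleting the familiar version may then lower the product convincingly while its relative keeps the phenotype going. Your unnamed reading frame is probably a second PPK1, so deleting only the labelled gene risks a false no.

A. baumannii can divide things this way: without PPK1B it has less polyphosphate but normal biofilm, and without PPK1A it has near-normal polyphosphate but less biofilm. Nobody has established the mechanism. Experience in other labs is mixed, so find out whether your isolate does it.

Align both proteins against PPK1A and PPK1B, and search for PPK2 too. Delete each copy separately, then measure biofilm and polyphosphate in translucent, passage-matched cultures. Keep deletions that leave polyphosphate unchanged, and complement any that reduce biofilm. If none does, combine them. Say no only when biofilm survives the loss of all the copies.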